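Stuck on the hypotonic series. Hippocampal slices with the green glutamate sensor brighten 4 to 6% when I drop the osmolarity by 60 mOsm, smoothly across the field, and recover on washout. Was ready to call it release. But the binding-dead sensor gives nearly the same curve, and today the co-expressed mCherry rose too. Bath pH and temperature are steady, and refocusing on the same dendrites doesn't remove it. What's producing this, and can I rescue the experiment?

The likeliest cause is slice swelling. Swollen tissue scatters less light, so excitation and collection both improve and every fluorophore looks brighter. With the binding-dead sensor and mCherry both rising, most of your 4 to 6% isn't glutamate, although a smaller release signal could lie underneath.

Two other effects could contribute. Lower ionic strength or chloride can alter fluorescent protein brightness, though that explains mCherry less well. Changing the bath's refractive index can also slightly alter the focal spot with a dipping objective.

To separate them, record transmitted light during the challenge, ideally in the near infrared. It should rise with the fluorescence if scattering is responsible. Fluorescent beads in the chamber without a slice will reveal any effect of the bath optics.

The experiment is probably rescuable, and I'd do the following.

- Hold the ions constant. Remove about 30 mM NaCl from both solutions and add 60 mM mannitol to the baseline, then withdraw only the mannitol. Check both with an osmometer.
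- Subtract background and divide green F/F0 by red F/F0 in each ROI, including in existing recordings with mCherry. Trust this only if it flattens the binding-dead traces, since scattering depends on wavelength. Otherwise, fit the green versus red relationship in those controls and use that as the correction.
- Interleave active and dead sensor slices at matched depths, and compare corrected responses by slice or animal.
- Finish with a glutamate puff or electrical stimulation to show that the sensor responds.
- If an excess remains, try about 50 µM DL-TBOA to reduce uptake, with TTX and glutamate receptor blockers to limit excitotoxicity. Then test volume-regulated anion channels with DCPIB or, more cleanly, LRRC8A deletion, since DCPIB also affects glutamate transport.

If the corrected curves still overlap, report no detectable release at this osmotic step. Recording tonic NMDA receptor currents is a good fallback, because it is sensitive to ambient glutamate and independent of the optics.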